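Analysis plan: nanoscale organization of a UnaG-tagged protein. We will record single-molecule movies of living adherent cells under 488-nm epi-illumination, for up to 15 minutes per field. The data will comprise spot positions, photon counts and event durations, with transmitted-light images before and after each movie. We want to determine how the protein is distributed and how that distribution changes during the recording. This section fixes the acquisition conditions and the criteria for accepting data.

Primary data will come only from cells imaged with both an oxygen scavenger and bilirubin. Aerated medium might seem gentler and necessary for a label that darkens by photo-oxidation. However, it makes off-switching roughly five times faster, leaves many events undetectable, and allows prolonged illumination to arrest cell movement. Scavenging preserves blinking and protects cells, probably by limiting reactive oxygen species.

1. We will prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose. The HEPES counters enzymatic acid production.
2. Immediately before acquisition, we will add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. No thiols, ascorbate or ultraviolet activation are required.
3. We will record in a generous volume at about 300 W/cm², then return cells to growth medium.
4. We will predict the fluorescent fraction as k_on/(k_on + k_off). In reciprocal seconds, k_on ≈ 0.12 × bilirubin in µM and k_off ≈ 0.02 × intensity in W/cm². Overlap will be corrected by lowering bilirubin first, never by admitting air.
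5. Structural maps will use exposures above 150 ms, for roughly 1,200 photons per event. Precision near 12 nm applies to immobilized molecules and will not be assumed here. Faster frames sacrifice precision, and one-second reconstructions will use high-density analysis.
6. A decline in localization counts to about half, followed by a plateau, is expected and will not be interpreted as protein loss.
7. We will verify the buffer by comparing photon counts with and without scavenger.
8. Illuminated and unilluminated cells will be followed for several hours for intracellular movement, shape and viability staining. Motionless cells will be reported and excluded even if they look intact.

We anticipate survival beyond three hours, but support is limited to Cos7 cells under epi-illumination. Other lines, larger doses or longer follow-up will require revalidation. We will make no claims about normal physiology or oxygen-dependent processes.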